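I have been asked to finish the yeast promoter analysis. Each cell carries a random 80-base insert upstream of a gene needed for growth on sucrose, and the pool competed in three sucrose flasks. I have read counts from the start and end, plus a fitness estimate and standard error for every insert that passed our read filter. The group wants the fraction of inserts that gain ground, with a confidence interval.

First I need to know how many independent inserts I have. Copying errors create near-identical relatives that pass read filters and reach every flask. One large family could skew the fraction and make its interval falsely narrow.

I will compute pairwise edit distances, flanks included, and run single-linkage clustering at a cutoff where membership is stable. Each family's member with the smallest standard error will represent it. My rate is significantly rising representatives divided by families, and the binomial interval uses those same counts. It describes only families we could detect.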